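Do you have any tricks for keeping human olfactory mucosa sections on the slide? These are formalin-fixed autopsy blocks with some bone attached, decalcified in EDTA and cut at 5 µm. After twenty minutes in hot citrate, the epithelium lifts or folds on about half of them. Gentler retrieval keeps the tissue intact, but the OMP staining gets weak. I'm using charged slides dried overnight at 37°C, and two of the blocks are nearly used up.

I'd bake the slides harder and retrieve cooler for longer. Drying at 37°C often isn't enough for tissue with bone attached. Drain sections upright, dry overnight, then bake at 60°C for one to two hours, which also works for slides you've already cut. Use clean distilled water in the flotation bath, since additives undermine charged slides.

For retrieval, try citrate at 65 to 70°C overnight in a sealed jar in a water bath. Let it cool before removing the slides, and wash gently. If OMP stays weak, try Tris-EDTA at pH 9 and 80°C for 30 to 60 minutes, though alkaline buffer is harder on adhesion. Incubating the primary overnight at 4°C and using polymer detection or tyramide amplification can recover much of the signal.

If lifting starts beside the bone, residual mineral may be responsible, especially if the block cuts grittily. Surface decalcify with EDTA and cut at 3 to 4 µm. If it lifts everywhere, try a fresh box of slides or a stronger adhesive type such as TOMO. Check a section before retrieval too, because autolyzed epithelium may already be detaching.

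Compare conditions on a plentiful block, with your current method as the control. Then cut the two scarce blocks in one sitting with minimal refacing, keeping every section and storing spares cold and dry.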